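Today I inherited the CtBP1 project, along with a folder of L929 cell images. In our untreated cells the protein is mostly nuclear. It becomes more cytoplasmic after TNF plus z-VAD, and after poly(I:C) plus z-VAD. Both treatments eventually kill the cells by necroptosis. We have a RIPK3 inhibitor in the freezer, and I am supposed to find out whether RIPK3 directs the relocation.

Most people would add the inhibitor first and claim regulation if CtBP1 stayed nuclear. But preventing death could also prevent general leakage, so I could get that answer even if RIPK3 never singles out CtBP1.

What I need first is a second protein to watch. CtBP2 is closely related, similar in size and nuclear. Since the two can pair up and might travel together, I should include an unrelated soluble nuclear protein too. Lamin would be too firmly anchored to tell me anything.

I'll stain them under both treatments, with identical timing and labeling, before the cells burst. Checking just the TNF wells would leave poly(I:C) unanswered, because release can be selective under one stimulus and nonspecific under another.

After subtracting background, I'll divide integrated cytoplasmic signal by cytoplasmic plus nuclear signal, compare changes with the spread among untreated replicates, and check by fractionation. Wherever the comparators move too, I cannot call the release specific. Wherever CtBP1 moves and they stay, I'll test each ingredient alone, and then bring in the inhibitor and a RIPK3 knockout.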